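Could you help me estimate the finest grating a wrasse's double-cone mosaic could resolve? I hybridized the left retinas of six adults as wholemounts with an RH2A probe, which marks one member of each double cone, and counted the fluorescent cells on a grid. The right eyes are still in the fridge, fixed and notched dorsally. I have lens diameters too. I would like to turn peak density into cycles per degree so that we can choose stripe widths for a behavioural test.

Hybridized wholemounts can yield cone densities that are too low, apparently because processing strips off photoreceptors. Your estimate scales with the square root of density, so it would inherit that error. Take the peak from the right eyes.

1. On your existing slides, compare fluorescence with brightfield in every region to confirm that intact double cones have one positive member.
2. Mount the right retinas unhybridized, photoreceptors upward. Count double cones by shape at about 200 systematic random sites with an optical fractionator, recording each pair once. Aim for a coefficient of error below 0.1, and add sites around the peak.
3. Divide counts by frame area in mm², smooth with a Gaussian kernel matched to grid spacing, and read the peak density, D.
4. Estimate focal length, f, as 2.55 times lens radius in mm. Assuming square packing and one sampling unit per pair, the limit is (πf/180) × √D / 2 cycles per degree.

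Treat this as an upper bound, since neural pooling can reduce resolution. Evidence on the hybridization shortfall is limited and supplies no general correction, so compare matching regions of both eyes to measure yours.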